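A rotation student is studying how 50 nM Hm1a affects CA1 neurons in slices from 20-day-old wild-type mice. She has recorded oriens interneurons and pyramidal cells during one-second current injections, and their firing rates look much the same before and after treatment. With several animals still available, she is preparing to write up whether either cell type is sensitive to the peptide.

**Can she conclude that the neurons are insensitive?**

She cannot, because prolonged somatic firing can remain unchanged while synaptic input becomes more effective. Current delivered at the soma probably sidesteps the dendritic boosting that helps synaptic potentials reach threshold.

**What should she do with the remaining slices?**

She should hold cells around −60 mV in current clamp, within 50 pA of zero and without blockers. After setting Schaffer collateral shocks to yield four to six spikes in ten trials at 1 Hz, she should add Hm1a and retest without altering the shocks. Near-misses can then become spikes. Her outcome is the group's change in spike probability, compared with equally timed vehicle recordings. Ten trials are too few for verdicts on single cells.

**Which cells should respond while inhibition is intact?**

Both types should fire on more trials. Interneurons may gain about 30 percentage points, and the stimulus pyramidal cells require may roughly halve. NaV1.1 enrichment in interneurons does not exempt pyramidal cells, and Hm1a may also act through other channels or upstream neurons.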